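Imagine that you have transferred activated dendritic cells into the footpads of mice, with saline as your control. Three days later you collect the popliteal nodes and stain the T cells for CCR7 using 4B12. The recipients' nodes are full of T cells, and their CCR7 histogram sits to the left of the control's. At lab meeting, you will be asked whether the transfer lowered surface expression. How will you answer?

Stain acid-washed and mock-washed cells from every mouse before you answer. Activated dendritic cells can make CCL19, and 4B12 binds poorly when CCL19 occupies the receptor. Your leftward shift could mean that CCR7 is present but covered.

So keep the cells cold, because warmth lets ligand leave and receptors recycle. Give half of them ice-cold 0.2 M acetic acid in 0.5 M NaCl, and half a neutral buffer. Neutralize promptly, wash twice and stain them alike.

How long in acid? Load control cells with CCL19 on ice and try 15 to 60 seconds. You want the briefest treatment that brings staining back and leaves viability, lineage markers and unloaded cells' CCR7 intact. That pilot also checks whether masking happens in your hands, which matters because findings differ between labs.

Now compare matched subsets. If recipients climb to the washed controls, think occupancy. If controls sink, think damage. If a gap survives, look for internalized receptor and reduced mRNA. And remember that occupancy alone cannot tell you why those nodes are full.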